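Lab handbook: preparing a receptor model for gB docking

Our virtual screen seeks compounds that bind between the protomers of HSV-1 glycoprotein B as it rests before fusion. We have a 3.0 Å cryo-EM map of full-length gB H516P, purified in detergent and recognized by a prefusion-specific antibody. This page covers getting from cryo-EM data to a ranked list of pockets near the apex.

1. Set the H516P map aside. Closed prefusion gB needs straight central helices, just as postfusion gB does, so this proline traps an open, primed intermediate with different apical pockets.
2. Image full-length wild type, extracted in DDM/CHS at pH 8, because roughly 80% stays closed unaided.
3. If uniformity is essential, use S392C/A527C without proline. This disulfide fits the closed geometry, although it distorts the loop carrying residue 392.
4. Classify in three dimensions, and rank pockets only in the class with straight helices and a sealed apex, since that represents resting gB.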